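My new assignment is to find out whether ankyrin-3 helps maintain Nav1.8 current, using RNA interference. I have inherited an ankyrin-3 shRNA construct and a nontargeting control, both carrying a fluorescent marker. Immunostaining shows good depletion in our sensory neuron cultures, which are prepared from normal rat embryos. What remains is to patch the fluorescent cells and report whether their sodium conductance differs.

Most people would take the two sets of dishes straight from the incubator and compare currents. I would expect them to match, and I might wrongly conclude that ankyrin is irrelevant. Knockdown removes the same interaction that a competing peptide disrupts, and it likewise shows its effect only after sensitization. The likely reason is that ankyrin keeps newly delivered channels from being internalized.

So once depletion is established, I will expose each dish to 250 µM 8-Br-cAMP at 37°C for the final 30 minutes before recording. Most dishes of both constructs will get this, while a few stay unstimulated. I will interleave constructs and match the short time spent on the rig, in case the response decays.

For small fluorescent cells in 500 nM tetrodotoxin, I will calculate conductance as peak current density divided by driving force. My main contrast is stimulated knockdown against stimulated control, adjusted for culture. Because there is little evidence to lean on, I need to see stimulation raise conductance in my own nontargeting controls before believing any negative.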